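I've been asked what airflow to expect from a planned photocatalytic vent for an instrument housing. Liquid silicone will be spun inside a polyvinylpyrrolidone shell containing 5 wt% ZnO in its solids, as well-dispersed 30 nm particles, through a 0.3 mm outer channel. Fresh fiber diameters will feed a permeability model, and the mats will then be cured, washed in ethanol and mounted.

Clogging is the obvious worry, but dispersed particles ten thousand times narrower than the channel should pass easily. What bothers me is forecasting final performance from a stage that the material only passes through. Clearing an early hurdle says little about a later, stiffer one, so such forecasts run high. I remember that hormone-deficient fly larvae can molt once when fed cholesterol, looking rescued, and never develop further.

Our equivalent of that first molt is a well-formed fresh fiber. Its outline comes from the shell, and the stiffer hurdle arrives when ethanol takes that support away. If the cores then merge, the model will describe gaps that no longer exist, and we'll have fitted a plug.

With ZnO in this shell, I should expect almost no airflow. The modest loading is no comfort, since films form with only about 1 wt% retained. The particles may disturb curing, though that is unproven. I'll recommend spinning without them, curing at 100 °C for 24 hours and removing the shell with three ethanol rinses. We can then immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol and graft for two hours at 365 nm and 5 mW/cm². I'll quote an airflow once we've measured the rinsed, dried vents.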